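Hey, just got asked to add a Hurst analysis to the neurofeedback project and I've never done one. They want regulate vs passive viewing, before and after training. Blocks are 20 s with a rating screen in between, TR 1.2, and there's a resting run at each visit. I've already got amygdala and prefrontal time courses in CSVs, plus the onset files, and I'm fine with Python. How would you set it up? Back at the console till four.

I'd estimate Hurst on whole runs for training effects, and on joined blocks for regulate versus passive. Each block is only about 17 volumes, so join equal numbers per condition in order, aiming for about 400 points. Joining tends to raise task H, so your reference is rest cut into 20 s pieces, shuffled and matched in length.

Start with intact rest, before versus after training. Regress out motion, white matter, CSF and linear drift, and check that the CSVs weren't band-pass filtered or scrubbed. Run detrended fluctuation analysis with nolds.dfa, setting order=1, fit_exp="poly" and nvals to about ten log-spaced windows from 10 volumes to a fifth of the run length. Keep lengths and windows identical across visits. Simulated white noise should average near 0.5, and BOLD often gives 0.6 to 1.0. Test the change with motion as a covariate.

For whole task runs, use your onsets to regress out both conditions and the ratings, then analyse the continuous residuals.

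For joined blocks, use order=2 and small windows where every condition's log-log plot is straight. Compare conditions and segmented rest within each region. This indexes short-scale structure only, and haemodynamic lag carries rating responses into it. The rise may differ with 20 s blocks, so check it against intact runs using identical settings.

I'd also test condition by visit using GLM amplitudes, adding gPPI if they want amygdala and prefrontal coupling. If blocks are too few, ask for separate continuous runs of at least five minutes each.

Before four, you could tell the team, "I can compare Hurst across visits, and between conditions if we have enough blocks, though joined values won't be comparable with whole-run ones."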